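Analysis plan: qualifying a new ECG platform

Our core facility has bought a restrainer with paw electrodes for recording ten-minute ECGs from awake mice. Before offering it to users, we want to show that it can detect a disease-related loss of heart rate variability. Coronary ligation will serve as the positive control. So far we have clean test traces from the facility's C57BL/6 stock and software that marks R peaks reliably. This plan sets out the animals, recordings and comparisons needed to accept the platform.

**Animals.** The positive control will use C57BL/6 × 129 F1 hybrids, such as B6129SF1/J. This decision matters most. Restrained C57BL/6 mice have so little variability that even a large infarct may leave it unchanged, which could make us reject a working instrument. Hybrids start about three to four times higher and can lose roughly 60–80%. We will use both sexes, aged three to six months.

**Pilot.** After the planned acclimatisation, we will record ten minutes from hybrids and a few stock mice. We will calculate SDRR, the standard deviation of RR intervals, and RMSSD, the root mean square of successive RR differences. Support for this strain choice comes from one laboratory, and findings elsewhere are mixed, so surgery will proceed only if hybrid values are severalfold higher on our platform.

**Autonomic check.** We will record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). The criterion is disappearance of the strain gap. A lower RMSSD is insufficient, because blockade roughly halves it in either background.

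**Numbers.** Group sizes will be based on the pilot's spread and a fall smaller than 60%, since the effect in purchased hybrids against shams is an extrapolation. Expecting to lose about half after infarction, we will order 2.5 males or two females per required survivor, plus shams, and revise this against our own losses.

**Comparison.** Infarcted and sham animals will be compared on days 3, 7, 14 and 28, accounting for repeated measurements within each mouse. Day 1 is excluded because surgery and buprenorphine confound it.

**Interpretation.** Acceptance rests on lower SDRR and RMSSD after infarction. Unchanged heart rate will not be read as unchanged autonomic tone, because intrinsic slowing of the chronically infarcted heart may offset sympathetic acceleration. The strain recommendation will not automatically extend to users studying remodelling or arrhythmia.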